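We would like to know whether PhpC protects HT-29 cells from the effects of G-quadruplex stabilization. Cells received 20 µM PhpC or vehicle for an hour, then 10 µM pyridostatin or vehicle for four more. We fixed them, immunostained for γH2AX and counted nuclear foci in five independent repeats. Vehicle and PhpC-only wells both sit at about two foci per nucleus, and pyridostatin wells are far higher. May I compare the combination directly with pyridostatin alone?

Yes, that comparison answers your question. It becomes unreliable when PhpC raises the count by itself, as can happen with azMultiTASQ staining of pre-extracted, fixed cells. There, the added background can mask a reduced response to the ligand. You are counting γH2AX, and your PhpC-only wells match vehicle, so both pyridostatin groups start from the same level.

Use one detection threshold for all conditions within a repeat, and calculate mean foci per nucleus for each condition. Divide the combination mean by the pyridostatin mean from the same repeat. Test the five log ratios against zero with a one-sample t-test, then back-transform their mean and confidence interval. The repeats are your sample size, because nuclei from one culture are not independent replicates.

A ratio convincingly below one means that PhpC reduces the damage signal induced by pyridostatin, which is consistent with a role for quadruplex folding. Protection may be partial, so counts need not return to the vehicle level. Show all four groups in the figure as usual.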